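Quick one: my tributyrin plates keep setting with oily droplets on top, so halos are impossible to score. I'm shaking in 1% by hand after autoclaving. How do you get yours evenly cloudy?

Hand shaking leaves the droplets too big, so they rise before the agar sets. The fix is to emulsify mechanically, ideally with a stabiliser, and pour cool.

For a litre, add 10 ml of tributyrin and about 1 g of gum arabic to the warm medium, then blend for two to three minutes until it is uniformly milky. Autoclave with a stir bar in the bottle, cool to about 50 °C while stirring, and add any antibiotics. Pour thin plates, around 15 to 20 ml, on a cool bench, swirling between plates. Let the foam settle before autoclaving, and leave the blender lid vented if the liquid is warm.

If it separates in the autoclave, make a 10% tributyrin stock in 1% gum arabic, sterilise it separately, and sonicate it with an ethanol-cleaned probe until it looks like milk. Stir one part into nine parts of molten agar just before pouring. Without a blender or sonicator, passing that stock repeatedly between two connected syringes works for small batches. Avoid Tween as the emulsifier, since esterases hydrolyse it too.

Pour one test plate first. It should set evenly hazy with no surface sheen, and a spot of lipase or a known positive strain should give a clear halo, easiest to see against a dark background.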